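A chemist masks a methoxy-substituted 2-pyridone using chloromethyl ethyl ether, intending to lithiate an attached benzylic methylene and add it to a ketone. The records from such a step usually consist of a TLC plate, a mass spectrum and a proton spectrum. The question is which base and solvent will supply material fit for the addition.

These records arise from alkylation at either oxygen or nitrogen, giving identical masses and similar methylene singlets. A clean product therefore proves neither. Silver's oxygen preference comes from ordinary halides, whereas chloromethyl ethers have oxocarbenium character, which may explain why silver or less polar solvents can favour nitrogen here. The N-isomer can then form a coloured anion without adding to ketones. Hence start with diisopropylethylamine in DMF, without silver. Precedent is sparse, so check each product: oxygen deshields the attached methylene carbon to about 91 ppm, against 71–78 ppm for nitrogen.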